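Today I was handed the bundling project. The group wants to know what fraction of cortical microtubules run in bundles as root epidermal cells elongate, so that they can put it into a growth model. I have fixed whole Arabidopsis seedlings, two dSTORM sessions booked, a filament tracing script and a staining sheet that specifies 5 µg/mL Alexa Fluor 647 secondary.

My bundle counts depend on resolving neighbors, and 5 µg/mL could prevent that. In whole roots, out-of-focus dye raises background while crowded bundles give overlapping blinks. I will hold the primary near 1 µg/mL and try the secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. I want the best localization precision, calculated with background included, that leaves filaments unbroken, since gaps would also mislead the tracer. I expect 0.04-0.1 µg/mL, but labs disagree, so I will inspect my own series before counting anything.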